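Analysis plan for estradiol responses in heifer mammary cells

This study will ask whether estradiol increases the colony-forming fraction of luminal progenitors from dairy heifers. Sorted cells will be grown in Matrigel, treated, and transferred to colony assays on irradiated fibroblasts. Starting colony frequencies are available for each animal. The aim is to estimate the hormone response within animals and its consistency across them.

The primary comparison will use gels containing progenitors alone. With human cells, carrying feeders into the gels can raise control frequency enough to conceal most of an approximately twofold estradiol effect, while dense cultures persist without them. That evidence is slim, varies among laboratories, and does not establish bovine conditions. A pilot will therefore assess survival and response at 50,000 progenitors per 96-well gel, with and without 200,000 feeders.

After seven days of establishment, pituitary extract will be withdrawn. Phenol red-free cultures will then receive seven days of vehicle, 10 nM estradiol, 500 nM fulvestrant, or both compounds. Frequency will equal colonies divided by epithelial cells plated, and the endpoint will be each animal's estradiol-to-vehicle ratio. Vehicle frequencies well above input will be flagged for background stimulation.

Responsiveness will be judged from PGR, GREB1, H19 and ESR1 collectively at 24 hours, with optional sampling on treatment day seven. PGR typically increases in human cultures, but absent PGR and TFF1 induction will not by itself trigger exclusion.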